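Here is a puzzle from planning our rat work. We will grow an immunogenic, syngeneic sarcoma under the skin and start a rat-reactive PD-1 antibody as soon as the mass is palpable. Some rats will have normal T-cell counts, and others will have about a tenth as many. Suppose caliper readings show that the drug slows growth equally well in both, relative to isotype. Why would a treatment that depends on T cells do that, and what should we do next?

That pattern is known in mice, where just-palpable MC38 tumors can respond to PD-1 blockade despite severe lymphopenia. The leftover T cells may be sufficient for a small tumor, but that explanation is unproven. When advanced tumors receive chemoradiotherapy first, control mice can benefit from blockade while severely lymphopenic ones do not. A hidden deficit is therefore a possibility in your rats, and it needs a direct test.

Keeping the implantation site unchanged, run antibody against isotype in intact rats across several starting sizes. Include just palpable and 100–200 mm³, extending the range as appropriate for rats. Even in mice, laboratories report conflicting responses at larger sizes. Repeat your host comparison at the largest size that responds, and stay with antibody alone if the hosts reproducibly differ. Otherwise, increase the challenge.

If advanced sarcomas resist even in normal rats, try chemoradiotherapy beforehand, at doses established for rats. Continue only if controls clearly gain from adding the antibody, and interpret that comparison solely as blockade after chemoradiotherapy.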